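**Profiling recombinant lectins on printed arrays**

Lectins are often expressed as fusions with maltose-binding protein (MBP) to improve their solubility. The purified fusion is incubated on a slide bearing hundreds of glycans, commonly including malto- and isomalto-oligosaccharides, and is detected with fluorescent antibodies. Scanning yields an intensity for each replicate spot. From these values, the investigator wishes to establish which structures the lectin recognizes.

The conventional precaution against binding by the tag is 10 mM maltose, but this can leave MBP attached to maltotriose and longer maltodextrins. Although that concentration is some 10,000 times the Kd, the printed ligands bind more strongly than maltose, and surface density and antibody clustering probably contribute avidity. Since most other tag signals disappear, the remainder can pass for lectin specificity.

The remedy is a stronger competitor. Single-site affinity is weakened by the factor 1 + [competitor]/Kd, where Kd belongs to the competitor. Maltotriose, at about 0.16 µM, thus outperforms maltose, at about 1 µM, roughly sixfold.

1. Prepare PBS or TBS, pH 7.4, with 0.1% BSA, any required metal ions and **10 mM maltotriose**.
2. Hold the fusion in this buffer for 15 minutes, then incubate it on the array. Precomplexing with antibodies can enhance weak signals. Any separate antibody incubation must also contain maltotriose.
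3. Wash twice with buffer containing 0.01% Tween-20 and once without detergent, including **1 mM maltotriose each time**. Spin dry and scan.
4. Process MBP alone, with and without competitor, at the same molarity and with the same detection. Maltotriose should abolish its maltodextrin signals, and the longer chains deserve particular attention. Verify that any anti-MBP antibody recognizes the ligand-bound tag.
5. Where tag signal remains, increase maltotriose in the washes or lower the protein concentration.
6. Assign a glycan to the lectin only when every replicate is positive and the blocked control is negative.

These conditions have limited, qualitative support, and the wash recipe is the least certain part. TBS and sequential detection are reasonable but untested variations, which step 4 helps to check.

Galactose and mannose recognition should generally survive, but lectins that bind glucose or α-glucans may be inhibited. Dark starch spots therefore leave that specificity open. Resolving it requires replacing or cleaving the tag, and incomplete cleavage can lower yield substantially.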